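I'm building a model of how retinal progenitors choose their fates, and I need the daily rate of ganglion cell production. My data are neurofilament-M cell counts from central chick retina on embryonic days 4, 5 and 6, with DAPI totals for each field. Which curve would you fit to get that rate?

Any curve fitted now would credit other neurons to ganglion cell production, because every retinal neuronal class expresses neurofilament-M transiently. Filtering by migratory shape or vitreal position would still retain amacrine and horizontal precursors, and no established correction factor exists.

Stain stage-matched central sections for Islet1 and Prox1, and count cells with Islet1 alone. On day 6, also remove choline acetyltransferase-positive cells or cross-check with Brn3a, since cholinergic amacrine cells could inflate your last point. Fit those counts as estimates, and stop at day 6, after which Islet1 becomes less specific.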